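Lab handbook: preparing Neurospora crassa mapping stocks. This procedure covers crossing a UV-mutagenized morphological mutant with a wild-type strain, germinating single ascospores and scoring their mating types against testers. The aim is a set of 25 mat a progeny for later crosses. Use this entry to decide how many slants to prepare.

1. Type about 100 unselected progeny and both parents first, picking every germinating spore from a few plates. Mutagenized Trichoderma reesei RutC30 crossed with A2 gives only about a quarter MAT1-2, so your mutant's ratio needs measuring.
2. Calculate the 95% binomial interval for the mat a fraction. If it excludes 50%, use the measured fraction. Otherwise use its lower limit, because modest skews escape detection.
3. Divide 25 by that value to get the average requirement. Prepare that many slants, plus a margin for sampling variation.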